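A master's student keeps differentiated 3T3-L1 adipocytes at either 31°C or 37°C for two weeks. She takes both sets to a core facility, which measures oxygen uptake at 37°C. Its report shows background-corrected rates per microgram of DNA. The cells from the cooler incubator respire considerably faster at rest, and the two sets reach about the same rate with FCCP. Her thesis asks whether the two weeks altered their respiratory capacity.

**1. Why is the customary comparison at 37°C insufficient?**

It can hide a higher maximum in cool-adapted adipocytes, even though their basal increase shows at either temperature.

**2. What can she conclude now?**

Resting respiration rose. The matching peaks establish neither unchanged capacity nor an adaptive loss of reserve.

**3. What should she do next?**

She should run both sets together at 31°C and at 37°C, testing whether the difference in maxima changes between runs. A lead seen only at 31°C points to masking. Prior evidence is narrow, so she must measure this herself.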